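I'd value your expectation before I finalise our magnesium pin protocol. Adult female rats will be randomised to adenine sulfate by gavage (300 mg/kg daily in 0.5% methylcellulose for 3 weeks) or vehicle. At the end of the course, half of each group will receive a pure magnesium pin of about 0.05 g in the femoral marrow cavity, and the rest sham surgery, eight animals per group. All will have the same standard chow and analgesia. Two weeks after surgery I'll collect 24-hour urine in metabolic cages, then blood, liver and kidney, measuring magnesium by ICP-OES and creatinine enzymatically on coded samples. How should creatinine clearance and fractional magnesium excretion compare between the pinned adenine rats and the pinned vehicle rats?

I'd expect the pinned adenine rats to have clearly lower creatinine clearance and higher fractional magnesium excretion than the pinned vehicle rats.

Adenine is oxidised to poorly soluble 2,8-dihydroxyadenine, which crystallises in the tubules and causes obstruction, inflammation and fibrosis. Dosing stops at surgery, so could the kidneys recover before you sample? Some function will probably return as obstruction and acute inflammation ease. But erasing the difference would require three weeks of substantial injury to resolve within a fortnight, and scarred or lost nephrons don't come back. I'd expect partial improvement with a clear remaining deficit, which your terminal clearance measurement will document directly.

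With less filtration, the rats must excrete a larger share of their filtered magnesium to stay in balance, and injured tubules also reabsorb it less well. Fractional excretion therefore rises, even if total daily urinary magnesium is similar or somewhat lower. Serum magnesium should be normal or modestly raised.

The pin should contribute little. It probably releases a few tenths of a milligram daily, as a rough estimate, against several milligrams or more absorbed from chow. Each pinned group should thus resemble its own sham group, with the differences in both measures driven mainly by adenine. I'd keep the schedule as it is.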